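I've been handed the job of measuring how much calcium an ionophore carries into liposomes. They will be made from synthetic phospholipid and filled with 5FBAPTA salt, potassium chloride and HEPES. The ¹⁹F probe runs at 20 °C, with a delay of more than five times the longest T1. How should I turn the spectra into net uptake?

Most people would ask about saturation distorting the areas, but that delay allows essentially full relaxation.

I'm more interested in whether the visible peaks make up the whole, since an unrecognized form lowers any total. Enzyme tests undercount terminal galactose on zebrafish egg sugars for that reason, passing over tips that they cannot cut. With 5FBAPTA in red cells at 20 °C, about a third of chelated calcium is missed, probably because the complex binds protein and its signal broadens away.

That requires a cellular binding partner. My samples contain only lipid, ionophore and a defined solution, with no hemoglobin or other protein.

I'll therefore use the ordinary two-peak analysis at 20 °C. I'll divide the bound area by the sum of free and bound, multiply by total trapped chelator, and subtract the starting value.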